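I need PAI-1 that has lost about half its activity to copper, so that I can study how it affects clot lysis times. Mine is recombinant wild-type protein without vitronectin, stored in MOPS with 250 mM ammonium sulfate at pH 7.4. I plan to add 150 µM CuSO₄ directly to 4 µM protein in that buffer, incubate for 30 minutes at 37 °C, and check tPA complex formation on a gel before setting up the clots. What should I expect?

Expect much less inactivation than you want. Your dose roughly halves activity in 100 mM ammonium sulfate, but at 250 mM that takes over 1 mM copper. Treated and control protein could give similar lysis times simply because both remain active.

Move the treatment into 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, counting the stock's salt. Sensitivity probably returns, though immediate recovery after dilution isn't established. Check with 0, 20, 150 and 1000 µM copper in both buffers at matched pH and protein. If only diluted protein responds, try diluting just before each treatment. If neither does, look for carried-over chelators.

Then titrate 5–1000 µM copper at low salt, readjusting pH with NaOH and keeping your incubation unchanged. Add equimolar tPA, subtract gel background, and normalise to an incubated copper-free sample. That sample will lose about a quarter of its activity, so half of control means a little under 40% of what you started with.

Prepare your material at the measured low-salt midpoint, and compare it with that incubated control, matching residual copper across the clots.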